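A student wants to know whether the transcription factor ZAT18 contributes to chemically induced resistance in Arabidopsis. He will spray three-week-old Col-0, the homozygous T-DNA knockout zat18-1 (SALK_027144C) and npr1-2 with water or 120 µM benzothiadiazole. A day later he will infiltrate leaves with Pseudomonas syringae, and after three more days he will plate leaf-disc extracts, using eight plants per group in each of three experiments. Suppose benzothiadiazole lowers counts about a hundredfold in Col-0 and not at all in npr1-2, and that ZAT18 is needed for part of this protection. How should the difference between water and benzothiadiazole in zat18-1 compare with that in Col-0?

Each genotype is compared with its own water control, so the relevant quantity is the drop in log bacterial count. Spraying, infiltration and plating are shared between treatments, and a constant proportional effect of genotype on bacterial growth cancels in that difference.

The cancellation could fail if the knockout changed basal susceptibility enough to push counts against a limit. Water-treated leaves near carrying capacity, or treated leaves near the detection limit, would compress the apparent protection. However, a hundredfold response in Col-0 shows that the assay has a useful range, and plating can detect counts far below those usual in protected leaves. A modest basal shift is unlikely to erase the effect, and the water groups would reveal a large one.

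The mutant could also differ from Col-0 by a second insertion or another background mutation. To mislead, that lesion would have to alter the benzothiadiazole response itself, which is possible but unlikely. A second allele or complementation would secure the attribution, but this concern does not change the prediction.

The difference between water and benzothiadiazole should therefore be smaller in zat18-1 than in Col-0, while remaining greater than the absent response in npr1-2. Against about 2 log units in Col-0, the mutant might show roughly 1 log unit, or tenfold, with the actual value depending on how much protection requires ZAT18. The appropriate test is the genotype-by-treatment interaction on log counts, and a reduced drop would support a partial contribution of ZAT18 to induced resistance.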